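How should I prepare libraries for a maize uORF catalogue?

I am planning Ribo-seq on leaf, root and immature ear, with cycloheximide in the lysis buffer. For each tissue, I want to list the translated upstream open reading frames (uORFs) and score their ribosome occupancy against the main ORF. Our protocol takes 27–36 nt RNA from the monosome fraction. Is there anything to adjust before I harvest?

Best answer: Widen your slice to about 20–38 nt. Even with cycloheximide, maize ribosomes also leave footprints of about 21–25 nt, which can be enriched near start codons. Your protocol discards them, probably lowering uORF-to-main-ORF ratios, though the effect is unconfirmed and may be small. Their share is usually minor but differs between labs, so test yours. In two or three replicates, calculate each ratio from raw, in-frame counts, using all footprints and then only 27–36 nt reads. If consistent shifts alter your catalogue, publish short, long and combined scores. Otherwise, publish one score with its size window.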